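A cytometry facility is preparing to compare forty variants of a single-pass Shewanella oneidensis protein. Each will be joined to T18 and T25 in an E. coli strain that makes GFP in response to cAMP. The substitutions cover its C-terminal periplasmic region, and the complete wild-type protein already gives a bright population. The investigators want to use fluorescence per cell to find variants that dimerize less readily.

Remove the membrane anchor and measure the tagged periplasmic region in the cytoplasm. A simple model suggests why.

For monomer concentration M and dimer concentration D, let K = M²/D and total concentration C = M + 2D. The paired fraction, f = 2D/C, then satisfies

f/(1 − f)² = 2C/K.

When C/K is 1,000, a tenfold rise in K leaves over nine tenths of the protein paired. When C/K is 1, the same change lowers pairing from one half to about one seventh. If anchoring raises the effective concentration enough, weak and normal variants therefore look alike. A cytometer cannot recover a difference lost before GFP is made. This mechanism is unproven, and bridging by periplasmic partners is another possibility, but both lead to the same procedure.

1. Exclude proteins that pair through the anchor or need periplasmic disulfides or cofactors to fold.
2. Delete the tail and transmembrane helix, retain the entire periplasmic region, and add no signal peptide.
3. Place each tag at the N-terminus and each substitution in both fusions.
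4. Require wild-type fluorescence well above empty vectors, turning to full-length crosslinking if this fails.
5. Compare median fluorescence under identical induction, and immunoblot dim variants to exclude degradation.
6. Run anchored counterparts too, without letting their brightness override a loss in the soluble domain.

The supporting evidence covers only one protein on plates, so validate both dim and bright variants. In a cysteine-free, full-length background, place one interface cysteine within about 8 Å of its counterpart, and prepare a distant-site control. Verify that phenotypes are preserved, expose cells to 200 µM bismaleimidoethane for 15 minutes on ice, quench, and compare dimer bands against wild type. A fainter band can indicate dissociation or rearrangement, and its consequence for activity needs its own assay.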